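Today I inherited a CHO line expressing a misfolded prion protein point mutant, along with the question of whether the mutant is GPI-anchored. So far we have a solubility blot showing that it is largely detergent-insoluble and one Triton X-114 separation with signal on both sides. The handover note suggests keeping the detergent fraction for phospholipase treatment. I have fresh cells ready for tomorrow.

I should denature the whole lysate in 3 M guanidine hydrochloride before taking any fraction. An insoluble mutant can leave a sizeable minority of its anchored molecules in the aqueous phase, probably with their lipids tucked inside aggregates. Following the handover note would throw those away.

I will give 120 µL of 2% Triton X-114 lysate an equal volume of 6 M guanidine for 45 minutes at room temperature, then add 150 µL of 2% and 1,000 µL of 0.1% detergent in PBS. Adding the phospholipase, PIPLC, at this stage invites a false negative, because guanidine is still near 0.5 M. Instead I will separate at 37°C, keep the roughly 50 µL detergent phase, and redissolve it cold with 550 µL of the 0.1% buffer, reaching about 0.04 M.

Paired tubes then get 8 U PIPLC or none for 2.5 hours at room temperature, followed by another separation. A weaker detergent band with enzyme indicates an anchor. The enzyme's guanidine tolerance is poorly defined, so if an endogenous anchored protein stays put, I will wash again and check the enzyme.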